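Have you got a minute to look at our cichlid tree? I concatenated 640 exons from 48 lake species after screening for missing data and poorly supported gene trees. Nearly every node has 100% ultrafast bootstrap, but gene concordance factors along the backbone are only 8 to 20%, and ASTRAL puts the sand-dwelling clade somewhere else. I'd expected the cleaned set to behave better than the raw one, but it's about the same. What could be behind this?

Most likely it's incomplete lineage sorting, compounded by exons with too few informative sites. Both are expected in a lake radiation, and screening can't remove real discordance, so the similar result isn't surprising. Bootstraps can reach 100% on a long alignment even when few loci agree, and concatenation can confidently favor the wrong branch under these conditions.

To separate the two, look at IQ-TREE's concordance table and add site concordance with --scfl 100. High gDFP with site concordance well above 33% points to poorly resolved gene trees. Site concordance near 33%, with similar support for all three resolutions, suggests nearly simultaneous splits.

Also count how many exons the support screen removed. If it was almost none and the gene trees came from FastTree, weak exons may have slipped through, since its supports can run much higher than IQ-TREE's SH-aLRT. Rescore a sample in IQ-TREE to check, though a stricter screen won't necessarily improve the backbone.

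Introgression is the next candidate, especially for the sand dwellers. Check whether one minor quartet topology clearly outnumbers the other, then run Dsuite's D and f-branch statistics with an outgroup from outside the radiation. A few influential exons could also be responsible, so compare per-locus likelihoods for the two placements and inspect the extremes for paralogy or convergent selection, as in opsins.

I'd rerun ASTRAL with the loci dropped for low support restored, exons from the same gene joined, and branches under 10% bootstrap collapsed. Use that as the main tree, and if the sand dwellers remain ambiguous, show both placements. Settling it would probably take longer loci or genome-wide SNPs.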